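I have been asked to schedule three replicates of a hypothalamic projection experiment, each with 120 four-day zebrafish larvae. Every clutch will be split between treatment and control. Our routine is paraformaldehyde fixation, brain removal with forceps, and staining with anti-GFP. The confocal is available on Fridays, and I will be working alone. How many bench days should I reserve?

Clutch differences would be the obvious worry, but splitting each clutch balances them. What governs my calendar is the one operation performed animal by animal. Shared incubations cost little more as numbers grow, whereas individual handling grows in direct proportion. At about five minutes a brain, I face ten hours per replicate, or thirty overall. That would tempt me to cut the sample.

The time to escape this is before fixation. After trichloroacetic acid (TCA), a short collagenase digestion lets whole batches shed their brains intact, probably because the proteins are precipitated without being cross-linked. GFP stains well by antibody afterwards, although some antigens and bright-field detail fare poorly.

I will fix on Monday night at 4°C in 2% TCA in phosphate-buffered saline (PBS) containing 1% Triton X-100. On Tuesday I will wash, rock in 1 mg/mL collagenase in PBS until the larvae start to disintegrate, 20 minutes at most, then wash and swirl out the brains. Blocking and two overnight antibody incubations make Friday feasible. I will reserve three part-days per replicate, after a small pilot to learn how many brains I recover.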